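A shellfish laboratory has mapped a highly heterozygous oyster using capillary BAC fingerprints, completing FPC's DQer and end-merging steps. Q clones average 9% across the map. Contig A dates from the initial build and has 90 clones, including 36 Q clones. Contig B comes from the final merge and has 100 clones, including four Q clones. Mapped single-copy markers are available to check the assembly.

Which contig should be tested first?

Test A, because its Q fraction is 36/90, or 40%, and roughly 20% upward suggests chimerism. Auditing merges would overlook it.

Would surviving the DQer and a 1e-60 rebuild clear it?

No. Both only tighten cutoffs, which false joins with strong band sharing often withstand.

What would justify splitting it?

Markers tested along it must place at least two clones on each of two chromosomes or distant regions. Q ranking has a mixed record across labs, so compare its confirmation rate against random low-Q contigs.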